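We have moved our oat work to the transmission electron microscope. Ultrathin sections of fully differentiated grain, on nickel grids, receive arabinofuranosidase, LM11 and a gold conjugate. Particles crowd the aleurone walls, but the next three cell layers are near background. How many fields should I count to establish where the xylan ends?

Add alkali-treated grids before counting anything. Gold labeling needs an exposed backbone, and these oat layers hold xylan that stays hidden after your enzyme, probably by acetyl groups. More fields would only sharpen a false boundary.

Float grids on 2 M urea for 30 minutes, rinse, then try 0.1 M NaOH for 30–60 minutes at room temperature. Wash until neutral before blocking and labeling. These conditions are only a starting guess for ultrathin sections, so find the gentlest at which particle density plateaus. Map from those grids, checking that xylanase abolishes their labeling.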